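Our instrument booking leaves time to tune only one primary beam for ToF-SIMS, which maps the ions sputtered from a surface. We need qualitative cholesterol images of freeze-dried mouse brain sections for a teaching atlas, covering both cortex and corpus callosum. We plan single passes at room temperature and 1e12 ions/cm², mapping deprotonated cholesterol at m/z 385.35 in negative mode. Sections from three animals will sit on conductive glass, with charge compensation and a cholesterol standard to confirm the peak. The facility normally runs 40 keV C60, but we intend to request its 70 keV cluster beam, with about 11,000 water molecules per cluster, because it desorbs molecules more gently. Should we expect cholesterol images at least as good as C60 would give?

Dividing 70 keV among 11,000 water molecules gives about 6.4 eV each, compared with roughly 670 eV per carbon atom for C60. My first question is whether that is too gentle to lift cholesterol. It is well above the energy holding a small lipid to its neighbours, and the whole cluster delivers ample energy for sputtering, so I expect efficient desorption with less fragmentation.

Ionisation comes next. Water clusters are good at promoting protonation, which might seem unhelpful in negative mode, but the watery impact zone supports proton transfer in both directions. Cholesterol is a weak acid, yet its deprotonated ion is a normal SIMS signal, and preserving more intact molecules should favour it. Yields may differ between cortex and the myelin-rich corpus callosum, which would matter for measuring concentrations. A qualitative atlas needs recognisable anatomy, and both regions contain plenty of cholesterol.

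Large clusters generally focus less tightly than C60, so I check the scale. The corpus callosum is a few hundred micrometres thick and the cortex about a millimetre, so even a 20 µm spot resolves both. At the planned dose, a 20 µm square pixel receives four million impacts. A detected yield of just one ion per hundred thousand impacts would give forty counts, enough for regional contrast, and a single pass leaves little opportunity for damage to accumulate.

Cholesterol can also migrate to the surface of dried tissue at room temperature under vacuum. That would distort a depth profile, but it affects the sections whichever beam is chosen, and it tends to enrich the layer being sampled. It gives me no reason to prefer C60. Charging and peak identity are already covered by the compensation, conductive glass and standard.

Yes, I am reasonably confident that the water cluster beam will give cholesterol images at least as useful as those from C60 at this anatomical scale, probably with a stronger intact-ion signal. Go ahead as planned.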